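A hasty reader of cytometer data would decide that Candida yeast lacking the enzyme Cht3 are few and unusually bright. In rich broth they stay attached after dividing, and each cluster passes the detector as one cell.

Cloned environmental DNA can mislead similarly. Two unrelated fragments sometimes share a circle with two copies of the carrier DNA. Short-read assembly merges those copies, suggesting one long insert. In both cases, several things are credited to one.

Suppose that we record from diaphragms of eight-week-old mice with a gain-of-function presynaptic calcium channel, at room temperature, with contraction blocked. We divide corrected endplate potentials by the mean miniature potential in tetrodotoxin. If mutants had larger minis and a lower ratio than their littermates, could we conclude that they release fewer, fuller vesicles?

The divisor is an event whose contents nobody has counted. Whenever such events hide groups, units seem bigger and scarcer together. Here the mini corresponds to the yeast cluster and the vesicle to the cell, so "fewer, fuller" could be entirely an artefact.

At hyperexcitable fly synapses, minis stay inflated, probably by multivesicular release, even after tetrodotoxin or calcium removal abolishes giant events. In mice this is a suspicion to test. Omit tetrodotoxin and lower calcium separately for each genotype until about 80% of stimuli fail. Collect about 100 successes, and take the first amplitude peak above the failures as quantal size. A normal peak beside enlarged minis would favour grouped release, whereas one that stays enlarged as calcium falls further would suggest larger quanta. Recalculate the ratio using that peak.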